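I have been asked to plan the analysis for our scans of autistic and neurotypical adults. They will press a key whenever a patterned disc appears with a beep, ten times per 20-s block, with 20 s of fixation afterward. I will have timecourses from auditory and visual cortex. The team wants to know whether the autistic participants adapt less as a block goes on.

A whole-block GLM would blur the phases I need, and peak minus plateau is ambiguous. In a linear model with this timing and no adaptation, trimming each event's undershoot by about a third can lift the plateau by nearly half, depending on the parameters. The peak hardly moves, because undershoots have yet to pile up.

I need three numbers per person and region. Using percent change from the mean at −4, −2 and 0 s, I will average 4–6 s, 12–20 s and 26–30 s after block onset, checking the windows on the pooled curve. Confidence intervals will tell me how alike the groups are. I must keep regions separate, since visual undershoots can differ between these groups without an evident plateau gap.

If peaks and post-block offsets are alike, adaptation is my leading explanation for a plateau gap. If offsets differ, I will start by trying offset-matched subgroups. If the gap holds there with similar peaks, I will report it as likely to be partly adaptation. If it shrinks, I will withhold that claim and request widely spaced single events to test whether their summed undershoots predict it.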